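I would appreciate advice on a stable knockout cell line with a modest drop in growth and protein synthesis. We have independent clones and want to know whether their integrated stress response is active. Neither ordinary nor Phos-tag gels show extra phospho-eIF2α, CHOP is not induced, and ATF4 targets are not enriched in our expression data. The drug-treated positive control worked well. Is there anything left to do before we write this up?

Measure ATF4 translation with an internally normalized reporter before drawing a conclusion. Long-term adaptation may dampen all your markers together, so their agreement cannot exclude weak activation. Your positive control tested only a large response.

Use a construct in which ATF4's two upstream open reading frames control a red fluorescent protein. A second copy of the promoter should drive GFP, accounting for promoter activity and overall translation. Keep transduction below half and sort every line alike.

Run flow cytometry on four separate days, with and without a 24-hour ISRIB treatment, starting at 500 nM. Calculate red/GFP in 5,000 or more cells per sample. R is the sample's median ratio divided by the same-day median for vehicle-treated parental cells, and days are your replicates. Also introduce the blue-tagged missing protein or the tag alone, and compare blue-positive cells.

Activation requires R consistently above 1 across clones, with reversal by both drug and rescue. There is no established fold-change threshold. Until then, write that the markers were unchanged and low-level activation remains possible.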